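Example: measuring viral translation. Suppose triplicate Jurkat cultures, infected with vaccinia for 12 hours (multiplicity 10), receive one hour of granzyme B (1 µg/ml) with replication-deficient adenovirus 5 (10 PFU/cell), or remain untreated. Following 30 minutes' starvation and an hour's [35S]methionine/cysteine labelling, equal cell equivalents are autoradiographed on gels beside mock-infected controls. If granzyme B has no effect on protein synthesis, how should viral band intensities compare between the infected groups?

Let's start with what the cells are making. At a multiplicity of 10, we expect most susceptible cells to be infected, and by 12 hours late viral proteins should dominate synthesis. Both infected groups reach the labelling period at 13.5 hours, so they are at the same stage.

We should first ask whether the adenovirus matters, since only the treated group receives it. Its job is to release granzyme B from endosomes. Ten PFU per cell means roughly a few hundred particles, Jurkat cells take them up inefficiently, and the experiment ends 2.5 hours after their addition. A replication-deficient virus will make very little RNA in that time compared with the abundant vaccinia messages, and adenoviral shutoff of translation requires a late phase it will not reach. It is unlikely to shift the bands noticeably.

Next we consider cell death. Granzyme B at 1 µg/ml is roughly 30 nM, enough to trigger apoptosis. However, a translational shutdown through caspases would itself be an effect on protein synthesis, which we have supposed absent. To mislead us, cells would have to rupture or lose labelled protein in substantial numbers. Rupture generally takes several hours longer than caspase activation, vaccinia carries apoptosis inhibitors, and loading equal cell equivalents limits the effect of losses.

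Finally, could the label run out? A million cells might use very roughly 100 pmol of methionine an hour, comparable to the amount in a millilitre of typical labelling medium. Incorporation could therefore slow in dense cultures. That might compress a real difference, but it cannot create one between cultures synthesising protein at the same rate.

We therefore expect the same viral bands at about the same intensities in treated and untreated infected cultures, with those bands absent from the mock lanes. A marked, reproducible fall would argue against the no-effect assumption, and an adenovirus-only culture would confirm its attribution to granzyme B.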